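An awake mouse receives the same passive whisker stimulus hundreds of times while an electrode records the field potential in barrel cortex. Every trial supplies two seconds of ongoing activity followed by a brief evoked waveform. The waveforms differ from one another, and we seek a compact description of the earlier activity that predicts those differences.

Fit the band in R = P(a–b Hz)/P(1–50 Hz) per recording, where P denotes prestimulus power. To see why, write response = f(onset level, state) + noise, with R representing state. Two states sharing a 1–5 Hz fraction yield the same conventional R, however their remaining power is distributed, so no f can separate them through R. Waking states do differ above 5 Hz. Hence, cross-validate several a from 1 Hz and b from 5 to at least 40 Hz, expecting b around 25–30 Hz, and score on reserved trials.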